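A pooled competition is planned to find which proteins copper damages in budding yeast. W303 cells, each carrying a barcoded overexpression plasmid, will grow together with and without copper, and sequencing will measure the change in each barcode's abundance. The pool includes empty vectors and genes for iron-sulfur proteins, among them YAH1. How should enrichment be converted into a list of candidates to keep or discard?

Under exponential growth, a clone's natural log ratio to empty vector changes by (r_gene − r_vector) × t, where r is growth rate and t is time. Subtracting the same quantity without copper gives the protection score.

Every rate in that expression belongs to one host. A zero therefore means only that extra protein bought no growth in that host.

For Yah1, this distinction decides the result. Overexpression gives no detectable protection in W303 but protects BY4741, where repairing the defective HAP1 gene suppresses the benefit. The defect may leave mitochondria frail enough for damage to show, or Hap1 may move copper tolerance or expression beyond what the assay resolves. Defects are not interchangeable, since deleting SOD2 makes extra Yah1 harmful under copper.

Nor does a zero predict what less activity would do: weakened ferredoxin sensitizes W303.

It follows that discarding a gene requires varying both host and direction. Run the pool in W303 and BY4741 at doses that moderately slow each, and retain unenriched candidates until partial loss-of-function alleles have been tested at copper levels that barely affect wild type.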